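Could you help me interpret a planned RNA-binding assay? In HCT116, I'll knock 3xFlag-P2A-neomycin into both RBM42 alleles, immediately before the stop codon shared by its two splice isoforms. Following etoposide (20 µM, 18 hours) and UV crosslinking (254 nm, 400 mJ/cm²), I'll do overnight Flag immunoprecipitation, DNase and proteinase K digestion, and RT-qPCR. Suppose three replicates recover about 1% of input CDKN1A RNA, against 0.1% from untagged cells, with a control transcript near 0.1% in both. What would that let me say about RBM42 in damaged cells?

The signal begins with RBM42 made from its own locus. A tag at the shared stop codon labels both isoforms, and P2A skipping leaves Flag on RBM42 while releasing the resistance protein. The insertion could disturb splicing, but it leaves the splice sites intact. A modest isoform shift would only change which form contributes, without creating tenfold enrichment.

Etoposide raises CDKN1A abundance, but dividing by each line's input accounts for that. UV crosslinks only a small fraction of contacts. Further RNA is left in debris, supernatant and washes, and peptide remnants after proteinase K can stall reverse transcription. These losses lower recovery, so 1% is not an occupancy measurement. Sticking to beads or antibody is measured by the untagged cells, while the control transcript argues against general RNA carryover.

Uncrosslinked RNA could also survive mild washing, carried by a partner protein or acquired overnight. That possibility limits claims of direct contact, although crosslinking and transcript selectivity favour a real cellular association.

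The result would support selective association of endogenously tagged RBM42 with CDKN1A RNA in etoposide-treated cells, at about tenfold over background. Direct contact would need denaturing washes and UV dependence, damage-induced binding would need an untreated comparison, and regulation of p21 would need a functional experiment.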